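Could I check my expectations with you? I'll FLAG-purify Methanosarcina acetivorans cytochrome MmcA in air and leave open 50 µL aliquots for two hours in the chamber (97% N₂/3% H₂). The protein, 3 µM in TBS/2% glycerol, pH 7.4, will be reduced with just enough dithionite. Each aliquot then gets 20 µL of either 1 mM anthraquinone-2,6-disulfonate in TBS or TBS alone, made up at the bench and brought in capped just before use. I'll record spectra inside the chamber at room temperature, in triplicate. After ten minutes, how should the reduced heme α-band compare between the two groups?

The comparison assumes that TBS alone leaves MmcA reduced. However, only the protein has had time to lose its oxygen, while the capped additions remain air-saturated, at roughly 250 µM. Each 20 µL therefore delivers about 5 nmol of O₂, able to accept 10 to 20 nmol of electrons. Each aliquot holds 0.15 nmol of MmcA, or about 1 nmol of heme at seven per protein, with no spare dithionite to protect it.

Both groups receive this oxygen, but the error does not cancel, because it can exhaust the reduced heme on which the 20 nmol of quinone would act. Exposed, low-potential hemes generally oxidise in seconds to minutes, whereas oxygen escapes from an unstirred aliquot over roughly tens of minutes.

After ten minutes, the reduced α-band near 552 nm will most likely be largely lost in both groups, leaving little difference even if MmcA readily reduces the quinone. Both additions should instead be sparged with nitrogen or prepared inside the chamber from anoxic buffer. Once the TBS control holds its α-band for ten minutes, loss with quinone can be attributed to electron transfer to it.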